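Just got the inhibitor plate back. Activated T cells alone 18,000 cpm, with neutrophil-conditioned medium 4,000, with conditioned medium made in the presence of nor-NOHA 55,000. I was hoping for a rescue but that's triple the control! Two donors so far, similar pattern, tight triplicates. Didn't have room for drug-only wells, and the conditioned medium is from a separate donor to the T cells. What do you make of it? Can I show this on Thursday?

Yes, show it as preliminary. An overshoot makes sense, because neutrophils can release a T cell stimulant within minutes, which gets masked as arginase depletes arginine over two to three days. Blocking arginase leaves the stimulant unopposed, though this plate alone can't establish that. I would consider these explanations in order:

1. You have unmasked that stimulant. If so, adding 1 mM arginine to ordinary conditioned medium should also overshoot, and medium collected after 30 minutes should boost without any drug. If you use dialyzed serum, compare complete serum, since the factor is unidentified and may replace a missing nutrient.
2. Carried-over nor-NOHA boosts the T cells itself, or changes what the neutrophils release. Test drug incubated in cell-free medium, and drug added after conditioning alongside arginine.
3. The control peaked before the pulse, making delayed cultures look better. Check days two to four, and confirm with dye dilution and live counts.
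4. Carried-over donor cells add an allogeneic response. This is less likely with cell-free medium, so spin, filter and compare with autologous medium.

If you can start a plate now, prioritize drug alone and arginine add-back, with arginine alone and your original three conditions. Add unstimulated T cells with each medium if there's room, and use frozen aliquots of the same batches.

For Thursday, plot each donor separately, since tight triplicates only show technical precision. I'd say, "Conditioned medium cut thymidine incorporation by about 80 percent, while medium made with nor-NOHA raised it to about three times control, consistent with arginase masking a stimulant. This is two donors, with drug-only controls still to come."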